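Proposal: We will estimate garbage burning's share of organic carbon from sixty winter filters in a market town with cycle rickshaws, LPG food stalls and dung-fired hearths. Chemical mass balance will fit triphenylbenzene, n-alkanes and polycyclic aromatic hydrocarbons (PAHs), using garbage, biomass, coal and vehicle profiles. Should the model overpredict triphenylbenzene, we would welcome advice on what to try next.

Review: The list of contributors is treated as known, so only their amounts can respond to the data. Any mistake in such a list gets converted into mistaken amounts. Something similar happens when plant virus founders are counted with two coloured reporters. If the colours are wrongly assumed to contribute equally, the calculation can explain the shortage of doubly coloured cells only by lowering the founder count.

The untested assumption here is that the food stalls contribute nothing. Overpredicted triphenylbenzene would suggest that garbage has been enlarged to cover another source, exaggerating the harm from waste fires.

I would add gas before trying anything else, and indeed make it part of the base run now, with natural gas standing in for LPG. Triphenylbenzene is only one weighted constraint and cannot secure the garbage estimate. Without a gas source of merely 1–2% of the carbon, garbage can rise by 30–70% with almost unchanged diagnostics, probably through shared PAHs. The authors should compare runs differing only in gas, inspect the marker residuals, and not prefer the one that leaves less carbon unapportioned on that ground alone.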